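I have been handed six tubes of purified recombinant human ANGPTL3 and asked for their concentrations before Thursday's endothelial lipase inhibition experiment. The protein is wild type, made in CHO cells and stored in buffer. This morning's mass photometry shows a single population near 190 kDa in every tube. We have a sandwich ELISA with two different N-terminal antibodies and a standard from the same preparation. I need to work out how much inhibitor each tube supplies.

An ELISA signal like ours comes from any molecule bearing both epitopes, however many chains it has. That would worry me with serum, where most ANGPTL3 appears to be monomer that cannot inhibit endothelial lipase. The kit would count it all against a trimeric standard and overstate the active pool. I would then need one monoclonal for both capture and detection, checked against fractionated and spiked serum.

These tubes, though, contain purified protein with one population near 190 kDa, which is the intact trimer. The standard is the same material. I have no hidden monomer pool to exclude, so total and trimeric concentrations are effectively the same, and our usual ELISA will do.

I will run duplicate dilutions from each tube, interpolate those within the standard range and multiply by the dilution factor. Then I will divide ng/mL by 190 to get nM trimer, so 1,900 ng/mL would be 10 nM. Those values can go straight into Thursday's dilution plan.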